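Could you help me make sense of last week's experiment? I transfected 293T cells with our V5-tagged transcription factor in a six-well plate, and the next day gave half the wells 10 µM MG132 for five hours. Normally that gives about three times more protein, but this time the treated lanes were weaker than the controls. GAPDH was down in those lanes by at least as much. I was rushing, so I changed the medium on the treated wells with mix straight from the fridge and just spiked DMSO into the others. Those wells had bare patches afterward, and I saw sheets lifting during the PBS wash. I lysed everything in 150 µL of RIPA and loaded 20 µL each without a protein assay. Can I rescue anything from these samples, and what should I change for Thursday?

Most likely you lost cells from the treated wells. 293T cells detach easily, especially with cold medium, and the bare patches, lifting sheets and low GAPDH all fit. Loading equal volumes then put less protein in those lanes, so the MG132 may well have worked.

You can probably rescue a rough answer. Quantify V5 relative to GAPDH on an unsaturated exposure of the existing blot. Then run a BCA assay on the remaining lysates and reload equal protein, ideally 10 to 20 µg, or as much as the weakest sample allows. Check loading with a total protein stain and probe for ubiquitin, since a stronger high molecular weight smear confirms that the drug acted. Treat any fold change as provisional, because only the treated wells had a cold shock and fresh medium.

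For Thursday, I would make these changes:

- Coat the wells with poly-D-lysine if you have yet to seed, and aim for 70 to 80% confluence at treatment.
- Skip the medium change. For 2 mL wells, mix 2 µL of 10 mM MG132 into 100 µL of warm medium and add it gently down the wall. Do exactly the same with DMSO for the controls.
- Look at the cells just after dosing and again at five hours.
- Harvest by pipetting the cells off in their own medium, spinning at 300 to 500 g for five minutes and washing the pellet in cold PBS. This keeps any floating cells in the sample.
- Lyse in RIPA with protease inhibitors, sonicate briefly to help extract chromatin-bound factor, and load equal protein.

If the treated cells still lift despite identical handling, suspect drug toxicity and try 5 µM for four hours. If they stay attached but neither V5 nor ubiquitin rises, use a fresh MG132 stock.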